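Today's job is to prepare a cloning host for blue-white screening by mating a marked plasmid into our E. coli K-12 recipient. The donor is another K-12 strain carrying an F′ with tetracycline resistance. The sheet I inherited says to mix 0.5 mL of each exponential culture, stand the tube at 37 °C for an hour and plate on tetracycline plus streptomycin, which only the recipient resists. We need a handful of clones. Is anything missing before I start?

Mating in broth would worry me with RK2 transfer into something like C. ljungdahlii, where transfer is rare and benefits from many cells on well-dried agar. This plasmid is an F′, though. Its long, flexible pili capture partners and establish stable pairs in liquid, so water is no obstacle and these volumes are ample. I will follow the sheet, avoid vigorous shaking during the hour and plate several dilutions. Each parent will also go on the double selection alone. If those controls stay blank, I will restreak a few transconjugants.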